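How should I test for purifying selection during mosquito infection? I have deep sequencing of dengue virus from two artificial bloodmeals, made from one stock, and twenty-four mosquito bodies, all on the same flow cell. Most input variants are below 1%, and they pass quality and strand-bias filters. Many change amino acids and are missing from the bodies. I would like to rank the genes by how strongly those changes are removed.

The usual approach compares pN/pS between input and bodies for each gene, but it assumes the missing variants were real. Bloodmeal RNA can carry excess rare G>U calls, probably from guanine oxidation. Most G>U changes in coding sequence alter the protein, so their absence from bodies resembles selection. Damage copied into cDNA can pass your filters, and replicates from one batch can share it.

Check the baseline before ranking anything:

1. Call each sample at matched depth, keeping rare variants. A 2% cutoff would erase most of your input.
2. For all twelve substitutions X>Y, count calls and divide Y bases at consensus X sites by total depth there. Use genome orientation, and do not pool G>U with C>A.
3. Compare both meals with the bodies, and plot calls by position. Scattered G>U enriched only in meals suggests damage. An excess everywhere suggests something shared, such as library preparation.
4. Replace an affected meal with a clean one or the stock. Otherwise, exclude G>U in the affected frequency range from every sample, flagging it as uncertain.

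Then rank genes with and without G>U. Evidence for this effect is sparse, so skip the correction if your spectra are comparable.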